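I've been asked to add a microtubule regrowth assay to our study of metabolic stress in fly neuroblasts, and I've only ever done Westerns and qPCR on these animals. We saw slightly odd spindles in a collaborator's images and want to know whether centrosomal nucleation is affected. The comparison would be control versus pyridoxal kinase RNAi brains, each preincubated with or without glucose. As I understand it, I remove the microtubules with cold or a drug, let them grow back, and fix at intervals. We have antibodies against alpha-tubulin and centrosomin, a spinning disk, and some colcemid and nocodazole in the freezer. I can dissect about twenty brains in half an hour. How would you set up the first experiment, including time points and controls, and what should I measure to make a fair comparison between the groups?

Use cold, because rewarming starts regrowth sharply, whereas drugs wash out of whole brains slowly.

1. Pilot on control and glucose-treated RNAi brains to confirm depolymerization and choose time points, then run all four groups together, with about five brains per group per time, over three days.
2. Preincubate staggered batches in Schneider's medium with or without added glucose, matching your collaborator's conditions. Schneider's already contains glucose, and mannitol makes a useful osmotic control.
3. Chill in ice water for 30 minutes, keeping some brains unchilled.
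4. Transfer to 25°C medium and fix at 30 seconds, two minutes and five minutes. Fix time zero brains straight from the cold. A mesh basket makes transfers much quicker.
5. Fix in 4% formaldehyde for 20 minutes, permeabilize with 0.3% Triton, and stain for tubulin, centrosomin and DNA.
6. Image about ten prometaphase or metaphase neuroblasts per brain, using identical settings and similar depths.

Measure background-subtracted tubulin intensity within about 2 µm of each centrosome, blind, and average per brain. The earliest time best reflects nucleation. Measure centrosomin too, since weak asters with normal centrosomin suggest a defect beyond scaffold assembly.

Check time zero in every group, because surviving microtubules mimic fast regrowth. Glucose can make spindles resist colchicine in pyridoxal kinase mutants, though whether this extends to RNAi or cold is unknown. If microtubules persist, chill all groups for an hour. Tyrosine partly reverses the colchicine resistance and is already in Schneider's, so if you use saline instead, try 1.7 mM in all groups, bearing in mind that it could also mask your spindle phenotype. If regrowth is too fast to resolve, rewarm at 18°C.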